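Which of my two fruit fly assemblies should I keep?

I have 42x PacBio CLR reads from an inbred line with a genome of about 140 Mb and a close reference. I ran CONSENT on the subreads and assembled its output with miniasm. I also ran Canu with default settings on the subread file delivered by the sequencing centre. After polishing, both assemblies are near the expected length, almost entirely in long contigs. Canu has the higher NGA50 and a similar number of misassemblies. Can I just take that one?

Yes, keep the Canu assembly, and confirm its base accuracy as you normally would before annotation. You have compared two complete pipelines on your real reads, which is a sound basis for choosing.

The combination of CONSENT and Canu causes trouble when CONSENT's output goes into Canu with Canu's own correction switched off. On a genome of this size, that can reduce NGA50 more than tenfold and leave much of the sequence out, even though miniasm handles the same reads well. Your Canu run started from the sequencing centre's subreads, so it did its own correction and that problem cannot have affected it. There is nothing to rerun.

For your report, give NGA50, misassemblies, total length and the length in contigs over 50 kb for both assemblies, using the same reference and evaluation settings. Describe the alternatives as full Canu and CONSENT followed by miniasm, since read preparation is part of what you compared. Then go on to repeat masking and gene prediction with the polished Canu contigs.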